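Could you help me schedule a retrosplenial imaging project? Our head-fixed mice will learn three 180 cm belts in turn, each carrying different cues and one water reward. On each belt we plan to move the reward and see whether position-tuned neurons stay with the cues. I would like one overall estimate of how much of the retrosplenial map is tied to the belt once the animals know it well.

Estimate that fraction separately for each mouse's first, second and third belts, after equal training, before considering an overall figure.

An average assumes that well-learned belts are interchangeable. In dorsal CA1, in at least one tactile-belt preparation, they are not. Retained fields split roughly evenly between staying and following the reward on the first belt, whereas very few stay on the second, even after days of practice. Other labs' CA1 results are mixed, and whether your retrosplenial cells do this is something to test.

1. Log each belt's place in the sequence, along with accumulated laps and previous reward moves.
2. For each test, image 100 laps, move the water 90 cm and image 100 more. Class tuning shifts of 0–15 cm as belt-anchored, 16–74 cm as intermediate and 75–90 cm as reward-anchored. Report all three fractions per mouse, and count neurons lacking a field in either block.
3. Pilot this in a few trained mice on their first belt and on a new one the next day. If the fractions hardly change, work from your own baseline without assuming a reward bias. If they move clearly toward the reward, add the remaining steps.
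4. Counterbalance the belt sequence. Retest a control group on its first belt, to show what another day and another reward move do.
5. In a separate group, give about 700 fixed-reward laps per belt before testing the later belts. This is the test of whether the shift outlasts newness, although it leaves total practice unequal.

If a shift fades with training, familiarise the mice before collecting your main data. If it remains, drop the single overall figure and report an estimate for each position in the sequence.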